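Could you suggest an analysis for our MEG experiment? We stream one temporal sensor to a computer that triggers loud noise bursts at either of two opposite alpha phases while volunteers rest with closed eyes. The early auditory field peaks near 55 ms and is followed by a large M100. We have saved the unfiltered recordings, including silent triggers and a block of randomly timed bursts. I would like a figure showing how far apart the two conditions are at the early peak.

Build that figure from a causal estimate. Magnetic fields add just as voltages do, so a standard zero-phase filter can spread your M100 backward into both conditions. They may then seem almost aligned at 55 ms despite being opposite at onset. That would be no reason to distrust your trigger.

For each trial, take raw segments ending at onset and at the early peak. Fourier transform each, remove negative frequencies and double positive ones. Multiply by the complex response of a causal band-pass covering 0.75 to 1.25 times that person's alpha frequency, invert, and keep the final angle. This is the endpoint-corrected Hilbert transform.

Assess the trigger at onset from the mean of exp(i × (measured − target)), in radians, whose angle and length give bias and consistency. Plot the early-peak phases, expecting close to half a cycle between them. Because the filter lags, they mostly describe the prestimulus rhythm's course.

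Real resetting remains possible. Add your average random-burst field to the silent trials and run both analyses to see whether leakage alone can produce convergence.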